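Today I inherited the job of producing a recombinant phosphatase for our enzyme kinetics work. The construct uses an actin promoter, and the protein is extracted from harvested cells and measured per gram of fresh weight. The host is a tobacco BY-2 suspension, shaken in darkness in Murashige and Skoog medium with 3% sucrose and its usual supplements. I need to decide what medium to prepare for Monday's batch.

Whether sugar is dispensable depends on whether the cells can photosynthesise. Illuminated Physcomitrella feeds itself, and when it expresses a protein from actin5, adding 1% sugar can wipe out most of the product within three weeks. There I would omit sugar and try auxin separately.

My cells, however, are non-photosynthetic BY-2, and sucrose is their carbon and energy source. The moss concern does not apply, and withholding sugar would starve them. I will make the usual 3% sucrose medium, subculture as normal and assay the phosphatase at harvest.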